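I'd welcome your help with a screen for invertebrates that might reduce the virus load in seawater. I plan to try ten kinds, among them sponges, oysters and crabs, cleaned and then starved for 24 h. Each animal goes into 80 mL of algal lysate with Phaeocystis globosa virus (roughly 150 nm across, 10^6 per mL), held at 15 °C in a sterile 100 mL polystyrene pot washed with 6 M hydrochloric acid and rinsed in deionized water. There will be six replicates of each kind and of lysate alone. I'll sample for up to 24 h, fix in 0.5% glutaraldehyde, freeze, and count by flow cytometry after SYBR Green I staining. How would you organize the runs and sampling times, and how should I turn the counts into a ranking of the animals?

I would use six runs, each containing one animal of every kind and one lysate-only pot, and rank the animals by control-corrected clearance rate.

Fill each run's pots from one well-mixed batch, randomize their positions, and give all the same lighting and gentle aeration. Sample just before adding the animal, then at 15 minutes and 1, 2, 4, 8 and 24 hours. Mix gently and take about 0.5 mL each time, keeping total withdrawal below 5%. Fix for about 30 minutes in the cold, snap-freeze, store at −80 °C, and count with constant gates and reagent blanks. Note whether each animal is active, and measure its mass afterwards.

For each pot, plot the natural log of virus concentration against time and fit the initial straight portion, excluding counts near background. Subtract the loss constant of that run's control from the animal's, then multiply by the water volume to get clearance in mL per hour. For example, a net 90% fall over 8 hours in 80 mL is about 23 mL per hour. Report this per animal and per gram of dry tissue, together with percentage removal at 24 hours. Compare kinds with run as a blocking factor, give confidence intervals, and treat those you cannot distinguish as tied.

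Blocking this way keeps differences between lysate batches from looking like differences between animals. The close early samples resolve fast removers, which could all look alike by 24 hours, while the late ones reveal slow removers. Rates also separate animals better than percentages, which bunch up near 100%.

Some virus may stick to the polystyrene, but the lysate-only pots have the same walls and liquid, so that loss is subtracted along with natural decay. Organic matter in the lysate also coats the plastic and should limit binding. Your pots are suitable as planned.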